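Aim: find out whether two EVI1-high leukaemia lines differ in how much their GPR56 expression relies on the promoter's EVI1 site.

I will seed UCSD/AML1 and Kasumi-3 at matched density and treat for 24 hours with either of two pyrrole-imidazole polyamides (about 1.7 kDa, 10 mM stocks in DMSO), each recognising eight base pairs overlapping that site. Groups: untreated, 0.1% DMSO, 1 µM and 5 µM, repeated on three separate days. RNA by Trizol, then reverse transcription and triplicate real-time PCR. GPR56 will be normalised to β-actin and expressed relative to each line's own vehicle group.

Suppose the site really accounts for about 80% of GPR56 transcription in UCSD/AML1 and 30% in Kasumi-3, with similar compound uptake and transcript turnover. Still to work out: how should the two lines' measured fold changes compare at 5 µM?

If I imagine this comparison misleading me despite clean controls, I arrive at the step that DMSO cannot test: whether the polyamide lowers GPR56 through the EVI1 site. An eight-base-pair sequence recurs throughout the genome, so binding elsewhere, or cell stress, could contribute at 5 µM.

How large would that effect need to be? Complete blockade leaves 20% of transcription in UCSD/AML1 and 70% in Kasumi-3. General suppression would partly cancel against β-actin, and any remaining proportional effect shared by both lines would preserve their ratio. To erase the gap, Kasumi-3 would need an additional 3.5-fold suppression of its own. With similar uptake, I think that unlikely, particularly for both compounds.

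I also wonder about incomplete occupancy and old transcript surviving at 24 hours. Either would pull both readings towards 1, but similar uptake and turnover should preserve their order. Reaching half the full effect would give 0.60 and 0.85.

I therefore expect the larger fall in UCSD/AML1, to roughly 0.2 of vehicle against 0.7 in Kasumi-3 if blockade and transcript decay are nearly complete. Those correspond to ΔΔCt values of about 2.3 and 0.5 cycles.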